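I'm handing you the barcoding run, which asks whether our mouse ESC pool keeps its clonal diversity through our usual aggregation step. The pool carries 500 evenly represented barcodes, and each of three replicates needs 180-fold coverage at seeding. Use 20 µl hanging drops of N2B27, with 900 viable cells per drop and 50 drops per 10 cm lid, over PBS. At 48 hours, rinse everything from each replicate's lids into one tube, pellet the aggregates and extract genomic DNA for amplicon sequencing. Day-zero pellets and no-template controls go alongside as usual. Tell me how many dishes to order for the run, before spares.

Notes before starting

I need 500 barcodes times 180 cells, so 90,000 viable cells per replicate. At 900 per drop, that makes 100 drops, or two lids. Each replicate takes 2 ml of suspension at 45,000 cells per ml, and three replicates come to 300 drops on six lids. Before ordering, is there anything about the handling that breaks this arithmetic?

Space looks fine. A 20 µl drop is roughly four or five millimetres across, and a 10 cm lid gives each of fifty drops about a square centimetre. The PBS goes in the matching base, so humidifying costs no extra dishes, and it should keep evaporation modest over 48 hours. Mouse ESCs aggregate readily in N2B27, and 900 cells shouldn't exhaust a drop that quickly, so I have no feeding or transfer step needing more plastic.

What if a few drops run together when I turn a lid over? That would spoil an experiment needing uniform, individually scored aggregates, but I'm rinsing each replicate into one tube and extracting the lot. Merged drops still contribute their barcodes. Even losing a drop outright removes only one percent of a replicate, at random with respect to barcode. Nor does it matter that a single drop won't contain all 500 barcodes, because coverage belongs to the pooled hundred drops.

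Should I seed extra to allow for death or poor incorporation? The requirement is 180-fold at seeding, already counted in viable cells, and clones lost afterwards are what the run is meant to detect. With an even pool, sampling gives about 180 plus or minus 13 cells per barcode, so chance dropout at the start is negligible. Day-zero pellets come straight from the suspension, and no-template controls only enter at PCR, so neither uses a lid.

I'm sure enough of the count to send it. I'll ask for six 10 cm dishes before spares, two for each replicate.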